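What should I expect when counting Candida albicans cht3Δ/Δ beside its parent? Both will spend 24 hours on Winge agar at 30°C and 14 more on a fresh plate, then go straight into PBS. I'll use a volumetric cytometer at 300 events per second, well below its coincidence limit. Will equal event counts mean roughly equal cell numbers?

Best answer. Your low event rate disposes of the familiar worry about unrelated cells crossing the laser together. Treating events as cells could still mislead if the cells were physically linked, because any linked group is tallied once. That happens to this mutant in YPD broth at 30°C or 37°C, where it grows in chains and is undercounted.

But the linkage depends on how the cells grow, and yours will come from Winge agar at 30°C, where the mutant shows no evident separation defect. Expect mostly single cells and budding pairs in both strains, so yes, the counts should be comparable. Keep your 24-hour and 14-hour passages, collect into PBS as planned, and count both in the ordinary way.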